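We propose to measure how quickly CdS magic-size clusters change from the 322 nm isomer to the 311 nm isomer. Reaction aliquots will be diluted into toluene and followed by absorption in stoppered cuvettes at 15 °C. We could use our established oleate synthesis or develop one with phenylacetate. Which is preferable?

The ligand question recalls a real hazard, in which preparing an unstable material for analysis generates something else. Oleate-capped clusters can partly turn into quantum dots when purified. Findings are mixed across labs, so anyone isolating powder for structural work should begin with phenylacetate and check spectra through the washes.

That hazard depends on purification, though, and your aliquots go straight from flask to cuvette. Oleate is suitable for solution spectroscopy and kinetics, and the temperature-driven isomer switch is exactly what you intend to observe. Use the established synthesis, hold the cuvettes at 15 °C as planned, and follow both peaks. Half-lives can run from half an hour to two days, so book the spectrometer accordingly.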